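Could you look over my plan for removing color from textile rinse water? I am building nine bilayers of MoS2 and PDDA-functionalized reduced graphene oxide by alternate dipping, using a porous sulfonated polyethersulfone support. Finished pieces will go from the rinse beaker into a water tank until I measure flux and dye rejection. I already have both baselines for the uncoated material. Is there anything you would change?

Dry some pieces at 60 °C for 10 minutes before they reach the tank. Left wet throughout, these electrostatically assembled films can float off, leaving gaps that let dye through. Keep the heating brief, since a dehydrated support barely passes water. Your nanosheet spacer should help keep the flow penalty modest.

This recipe comes from visual observations on polysulfone/sulfonated polysulfone, so it is only a starting point for your material. Immerse heated and unheated pieces, watch for shedding, and adopt the gentlest drying that prevents it. Then confirm that polyethylene glycol rejection survives storage.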